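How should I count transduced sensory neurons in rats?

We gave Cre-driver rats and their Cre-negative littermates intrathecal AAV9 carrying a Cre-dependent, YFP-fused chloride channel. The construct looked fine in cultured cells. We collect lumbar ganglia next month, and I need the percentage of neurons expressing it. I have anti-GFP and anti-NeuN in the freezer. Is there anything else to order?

An antibody count could come out too low, because channel fusions delivered this way may leave too little protein to distinguish from background. Order an RNAscope kit, control probes and a probe matching your YFP, and count neurons by mRNA. With imaging settings fixed, call a neuron positive above the mean plus two standard deviations of negative-probe background. Divide positives by all neurons scored, and repeat in your injected Cre-negative rats to measure leak. The evidence against antibodies is qualitative and comes from mice, so check by staining neighbouring sections.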